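One extra galactose on the tip of a zebrafish egg sugar chain can defeat the enzyme used to detect galactose there. The enzyme works on ordinary chains, so your control looks fine. But the capped chain is not cut, and you write down that it has no terminal galactose.

Now take RNA sequencing that collects only ends with a single phosphate. In a Bacillus mutant, some cuts leave a hydroxyl instead. You see those fragments only once the cell has trimmed them, so you misplace the cut by two nucleotides. Both tools demand a local feature that some real targets lack.

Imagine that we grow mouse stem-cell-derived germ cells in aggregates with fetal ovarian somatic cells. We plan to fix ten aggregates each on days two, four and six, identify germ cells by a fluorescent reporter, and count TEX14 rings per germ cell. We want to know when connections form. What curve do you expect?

Notice that we are asking one probe to follow something while it develops. Any stage that lacks the probe's target will be blank. Our antibody is the sugar-cutting enzyme, and a newborn bridge may be the hydroxyl end, present well before we can capture it. So I suspect a rising curve, even if connectivity is steady, and we could date the connections too late.

I say suspect because the timing is known for ovaries in the animal, and cultures may differ. In those ovaries, TEX14 builds up from about half of RacGAP-positive bridges at E12.5 to about 90% at E14.5. So stain every time point for both proteins, with z-steps no larger than 0.5 µm. Hide TEX14 and count the RacGAP rings that join two germ cells. Then reveal it and score each ring, accepting patches. Plot RacGAP bridges per germ cell for abundance, and the TEX14-positive fraction for maturity.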